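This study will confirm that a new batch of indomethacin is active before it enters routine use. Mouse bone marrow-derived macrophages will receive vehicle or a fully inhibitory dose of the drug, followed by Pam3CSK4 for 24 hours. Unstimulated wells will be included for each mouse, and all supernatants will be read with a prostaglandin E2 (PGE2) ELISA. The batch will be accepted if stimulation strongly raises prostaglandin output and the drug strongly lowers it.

The ELISA will be the only prostaglandin assay. We considered adding mass spectrometry because ELISA values for activated macrophage supernatants can be notably higher than mass spectrometric ones. That finding varies among labs, and a project needing absolute PGE2 should test for it locally with divided samples and a verified spike.

Our acceptance rule depends only on the direction of two large changes. A calibration error would not reverse either of them. Any related cyclooxygenase products that the antibody might detect would fall along with PGE2 when the enzyme is blocked, and would not turn a strong rise after stimulation into a fall. The decision is therefore the same whatever lies behind the discrepancy.

All conditions from one mouse will share a plate and be diluted into the range of the standard curve. We will compare stimulated with unstimulated wells, and drug with vehicle, pairing by mouse. Values will be reported as immunoreactive prostaglandin, with no claim about antibody specificity. If both changes are large and in the expected direction, we will release the batch.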